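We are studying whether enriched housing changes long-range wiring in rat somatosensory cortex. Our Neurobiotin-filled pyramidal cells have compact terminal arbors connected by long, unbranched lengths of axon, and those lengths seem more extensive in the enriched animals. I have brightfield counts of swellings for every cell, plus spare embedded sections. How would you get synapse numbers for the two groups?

Most people would start by scoring one synapse per swelling, but extra connecting axon could then inflate your housing effect. On cat V1 superficial pyramids, only about half the connecting swellings are synaptic, with the others containing mitochondria and no vesicles. The multipliers there are roughly 0.55 for connections and 1 for clusters, but rats need their own. Count the two compartments separately. In each housing group, examine representative swellings from both by serial electron microscopy, and divide the synaptic ones by all those inspected. Multiply each count by its matching fraction before comparing groups.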